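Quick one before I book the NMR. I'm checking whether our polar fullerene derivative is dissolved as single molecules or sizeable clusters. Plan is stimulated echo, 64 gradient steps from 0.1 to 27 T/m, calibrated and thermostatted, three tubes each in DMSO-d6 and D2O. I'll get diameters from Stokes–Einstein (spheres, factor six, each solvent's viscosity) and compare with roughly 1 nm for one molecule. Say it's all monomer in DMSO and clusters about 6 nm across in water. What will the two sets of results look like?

Diffusion scales inversely with diameter times viscosity. At 25 °C, DMSO-d6 is roughly 2.1 mPa·s and D2O roughly 1.1, so particles six times larger in water will diffuse only about three times more slowly.

The factor of six is imperfect for a 1 nm solute that isn't much bigger than the solvent molecules. But even if the true factor were four, your monomer would read about 0.7 nm, while six remains appropriate for the clusters. That error, or a few ångströms of solvation, can't blur a sixfold size difference. Your gradient range is ample for both samples with suitable pulse timings.

Plots of log intensity against gradient squared should be straight in DMSO and about a third as steep in water at the same timings, with some curvature if cluster sizes vary. Expect roughly 2 × 10⁻¹⁰ m²/s in DMSO, giving about 1 nm, and roughly 7 × 10⁻¹¹ m²/s in water, giving about 6 nm. Monomer and clusters will be easy to tell apart.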